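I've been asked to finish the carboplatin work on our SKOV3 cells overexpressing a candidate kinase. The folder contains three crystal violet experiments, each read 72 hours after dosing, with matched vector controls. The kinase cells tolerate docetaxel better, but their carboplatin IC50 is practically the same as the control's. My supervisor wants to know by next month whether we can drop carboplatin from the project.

The natural first move is to pool the runs and drop it, since the replicates agree and docetaxel shows that the assay can detect resistance. But agreement only shows precision, and docetaxel tells me nothing about how long carboplatin needs. Its DNA adducts form slowly, and cells that will eventually die may still be attached and staining on day three. Even a tenfold difference could be hidden. That explanation is untested and the evidence for masking is slim, so I need to look later in our own cells.

1. Above all, I'll run 120-hour and 72-hour exposures in parallel, with kinase and vector cells, in at least three independent experiments.
2. I'll try 2,500 to 5,000 cells per well in 96-well plates and pick a density that leaves untreated wells growing on day five. An extra plate gets fixed at dosing.
3. I'll include lower concentrations, because the later IC50s will probably be smaller.
4. For each duration, I'll normalize each line to its own untreated wells and compute IC50(kinase)/IC50(vector). I'll take the log ratio from each experiment, calculate the mean and confidence interval, and back-transform them.
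5. Unequal growth could mimic resistance, so I'll compare GR = 2^[log(T/T0)/log(U/T0)] − 1 across doses. Here T is the treated signal, U the untreated signal and T0 the signal at dosing.
6. If the ratio moves with time, I'll check PARP and caspase-3 cleavage at 120 hours. Colony formation after washout will test lasting survival. An arm washed at 72 hours and read at 120 will help distinguish longer exposure from later readout.

Every ratio will carry its exposure time. If the late curves also overlap, I'll report no detectable effect at either duration. For today, my supervisor gets this: we saw no carboplatin difference at 72 hours, and we haven't tested longer.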